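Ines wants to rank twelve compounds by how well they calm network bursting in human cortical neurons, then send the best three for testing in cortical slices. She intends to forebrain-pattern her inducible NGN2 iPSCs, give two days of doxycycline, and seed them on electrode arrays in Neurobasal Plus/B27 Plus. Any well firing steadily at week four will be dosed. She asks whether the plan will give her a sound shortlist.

Seeding in Plus and accepting wells on activity is the familiar routine, but it would rank these compounds on neurons with the wrong regional profile. At that age, Plus drives even patterned cells in a posterior direction: HOXA1 climbs steeply and the cortical transcript TBR1 drops. Such neurons fire and would pass her acceptance rule, leaving her to choose compounds for cortex using a poor model of it.

The repair is a one-week postponement of Plus, which prevents most of the shift and still gives active cultures to dose. It must cover the base medium as well as the supplement, since retinoids in B27 Plus are only a suspected cause.

She should retain the patterning stage, without which there would be little FOXG1 or TBR1 to preserve. Spare wells stained two weeks after seeding should be around 80% positive for each.

I recommend going ahead with an amended feeding schedule. Seed in standard Neurobasal with retinoid-free B27, bring in Plus seven days later, and draw the shortlist from those plates.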